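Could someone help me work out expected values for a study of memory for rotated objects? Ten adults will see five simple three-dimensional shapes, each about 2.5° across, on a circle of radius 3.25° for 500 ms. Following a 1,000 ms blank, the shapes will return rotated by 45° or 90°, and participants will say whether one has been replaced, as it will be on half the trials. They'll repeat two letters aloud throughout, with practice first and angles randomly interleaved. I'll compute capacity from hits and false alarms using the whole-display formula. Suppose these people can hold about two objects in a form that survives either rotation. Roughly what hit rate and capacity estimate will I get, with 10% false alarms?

I'll start with what happens on a change trial. If two of the five objects are held in a form that survives rotation, the replaced object is one of those with probability 2/5, or 0.40. On the other 60% of change trials, the participant notices nothing and guesses "change" at the false-alarm rate of 0.10, adding 0.06. Because all five shapes return without a cue, the whole-display formula is the matching model.

I do wonder whether 500 ms allows enough encoding. To pull the estimate below two, it would have to prevent people from taking in even two shapes, meaning more than about 250 ms per shape if they worked serially. Simple shapes are generally encoded faster than that. These are also large and near fixation, with neighbouring centres about 3.8° apart if evenly spaced, so they should be easy to see. I don't expect viewing time to set the limit.

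I also consider whether rotation could make an unchanged object look replaced, or hide a distinguishing part, especially at 90°. That could matter for some shapes, but the supposition already gives two objects that survive either angle, and the stated false-alarm rate leaves little room for mistaken mismatches. I see no reason for a further correction.

I therefore expect a hit rate of about 46% at both angles. The capacity estimate is K = N(H − F)/(1 − F), which gives 5 × (0.46 − 0.10)/0.90 = 2.0 objects. With 90% correct rejections and changes on half the trials, overall accuracy should be about 68%, so a hit rate just below half is entirely consistent with people doing the task properly.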